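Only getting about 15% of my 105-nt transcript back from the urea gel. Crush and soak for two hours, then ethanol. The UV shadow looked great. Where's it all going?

Most of it is probably still in the gel, since two hours is short for 105 nt. Shadow the leftover pieces, and if they're still dark, elute them again. In order of likelihood:

1. Elution is incomplete. Crush finely, freeze and thaw, then rotate overnight at 4 °C in at least three gel volumes of 0.3 M sodium acetate, pH 5.2, with 1 mM EDTA. Spin-filter, elute for another hour at room temperature, and pool. A 6% gel helps too.

2. Precipitation is losing dilute RNA. With that salt present, add 20 µg glycogen and three volumes of ethanol, chill for an hour at −20 °C, and spin for 30 minutes at full speed. Wash with cold 75% ethanol and keep the supernatants.

3. The pellet isn't redissolving. Air-dry for only five minutes, and rinse the tube wall when resuspending.

4. The starting figure is inflated. A260 of crude transcript includes leftover NTPs and abortive products, so your recovery may be better than it looks.

To locate the loss, run equal fractions of input, eluate and final RNA on a stained gel. A weak eluate points to elution, and a drop afterward to the pellet. Expect 50 to 80% recovery, and switch to electroelution if soaking stays poor. Keep shadowing to a few seconds, because 254 nm light damages RNA.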